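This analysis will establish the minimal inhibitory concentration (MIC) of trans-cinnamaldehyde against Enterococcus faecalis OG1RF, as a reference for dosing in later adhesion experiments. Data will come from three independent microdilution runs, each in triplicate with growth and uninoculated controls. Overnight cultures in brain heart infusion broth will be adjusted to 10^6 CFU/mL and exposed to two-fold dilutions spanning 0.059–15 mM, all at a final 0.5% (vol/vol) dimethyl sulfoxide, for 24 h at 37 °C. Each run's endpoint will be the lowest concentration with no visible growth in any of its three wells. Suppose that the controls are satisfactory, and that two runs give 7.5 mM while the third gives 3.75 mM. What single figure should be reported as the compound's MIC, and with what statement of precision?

Broth microdilution tests fixed two-fold steps, so each run brackets the inhibitory threshold between the last concentration that permits growth and the first that prevents it. When the threshold lies near a step, small differences in inoculum or visual reading can move the endpoint by one well. Agreement within one dilution is therefore normal reproducibility, and runs are summarized by their mode or median.

The solvent could exaggerate potency if it were close to inhibitory itself. However, dimethyl sulfoxide generally needs to reach several percent or more to suppress bacterial growth, and 0.5%, held constant across the series, is too little to be expected to shift an endpoint in E. faecalis.

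The MIC will be reported as 7.5 mM (about 1 mg/mL), the mode and median of three independent runs, with a range of 3.75–7.5 mM and a precision of one two-fold dilution. No arithmetic mean or standard deviation will be given, since these would imply finer resolution than the series provides. Adhesion doses will be expressed as fractions of 7.5 mM.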